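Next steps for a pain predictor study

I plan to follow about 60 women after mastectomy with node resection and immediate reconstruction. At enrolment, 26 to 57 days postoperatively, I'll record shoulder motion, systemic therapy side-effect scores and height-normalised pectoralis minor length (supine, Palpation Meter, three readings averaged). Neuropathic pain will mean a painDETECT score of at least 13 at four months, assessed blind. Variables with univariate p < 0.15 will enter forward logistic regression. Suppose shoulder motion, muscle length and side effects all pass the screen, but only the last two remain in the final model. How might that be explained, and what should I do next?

I'd start with what forward selection asks, which is whether a variable adds information to those already entered. A short pectoralis minor tilts the scapula forward and can restrict elevation, while guarding and surgical tightness affect both measures. Shoulder motion could therefore predict pain alone yet add little once length is included. With roughly 15 to 25 pain cases, chance could easily decide which of the two enters.

What does the meter actually respond to? It measures the distance between palpated landmarks on the coracoid and rib, so posture, swelling and an implant can all contribute. If muscle shortening played no part, women already in pain could still guard and measure short. That could preserve prediction, but it would undermine a causal reading. Similarly, side-effect scores and painDETECT can both pick up chemotherapy-related tingling, so I'd tie the pain questions to the operated region.

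Could the enrolment window create the pattern? Motion does improve between four and eight weeks, but to manufacture an association, visit timing would also need to track pain at four months. Unless complications systematically delay visits, I'd expect mostly added noise, and adjusting for postoperative day will check that.

My likeliest explanation is that shoulder motion and muscle length carry overlapping information, while side effects contribute something separate. Dropping out would not show that motion is irrelevant. Next I'd examine the correlation between motion and length, see how motion's coefficient changes when length is added, and compare models using one or the other. I'd bootstrap the whole selection procedure to see how often they swap, and check postoperative day, reconstruction type and any baseline pain scores one at a time. I'd then test the provisional predictors in a larger cohort before using them clinically or concluding that stretching prevents pain.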